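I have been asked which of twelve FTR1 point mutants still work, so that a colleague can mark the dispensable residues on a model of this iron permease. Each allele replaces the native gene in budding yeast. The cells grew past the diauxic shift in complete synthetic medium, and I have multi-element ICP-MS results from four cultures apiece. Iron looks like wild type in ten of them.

I can't call those ten functional yet. Well-fed yeast with broken uptake can keep Fe, Cu, Co, Mn and Zn normal while molybdenum rises. I'll flag alleles with high Mo, and also those with low Fe or Cu, which can fall under other conditions. High Mo means possible iron deficiency first, including from poor copper supply, so I'll test chelator sensitivity and rescue by either metal. Glycerol plates, with and without supplements, will address the main alternative, damaged mitochondria. The Mo-only pattern rests on one synthetic-medium screen, so I'll check a full FTR1 deletion before we mark any residues.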